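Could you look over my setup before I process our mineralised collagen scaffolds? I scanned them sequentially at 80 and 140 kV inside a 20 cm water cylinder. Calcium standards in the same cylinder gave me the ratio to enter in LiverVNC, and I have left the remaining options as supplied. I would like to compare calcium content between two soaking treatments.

Go ahead with those settings. The built-in iodine size correction distorts calcium results in abdomen-sized objects. There, sequential ratios can rise and concentrations read about a fifth low, while split-filter ratios can fall and results saturate either way. Your cylinder is head-sized, which is the size the software assumes for the entered ratio, so the correction has little effect on your sequential scans. Enter your slope, calibrate enhancement against the standards, and check the blank as usual. Then convert each scaffold's reading to concentration and compare the treatments.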